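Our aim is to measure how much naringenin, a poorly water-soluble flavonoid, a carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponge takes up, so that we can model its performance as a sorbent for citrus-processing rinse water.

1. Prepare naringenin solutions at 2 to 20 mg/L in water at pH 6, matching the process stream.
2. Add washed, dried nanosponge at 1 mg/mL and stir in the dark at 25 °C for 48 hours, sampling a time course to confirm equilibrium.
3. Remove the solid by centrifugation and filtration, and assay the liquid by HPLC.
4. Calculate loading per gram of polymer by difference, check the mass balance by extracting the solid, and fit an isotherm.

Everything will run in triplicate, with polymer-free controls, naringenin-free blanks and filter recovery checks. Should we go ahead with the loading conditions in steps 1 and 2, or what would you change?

Poor solubility makes me look first at whether naringenin could leave the water without entering the polymer. The upper end, 20 mg/L, may be near its solubility limit, and precipitate would count as uptake in a calculation by difference. Extracting the solid wouldn't distinguish the two. However, the polymer-free controls would reveal precipitation over the same 48 hours, and sorption should only lower the dissolved concentration. Those controls and the filter checks also cover losses to vessels and membranes.

I might be tempted to add ethanol or use excess solid, as one would when loading a drug carrier. Here the aim is to predict removal from rinse water, so dilute aqueous solutions are the relevant condition. A cosolvent would weaken the hydrophobic binding being measured. At pH 6, naringenin is mostly neutral, as it should be in the stream.

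Next I wonder whether the sorbent stays intact and insoluble. Carbonate links can hydrolyse, and released cyclodextrin could hold naringenin in solution. I expect that to be slow at pH 6 and 25 °C, and washing should remove most soluble material beforehand. Substantial continuing breakdown would probably appear as drift in the time course, while the blanks would show leachates that interfere with HPLC. Darkness and mild conditions make naringenin degradation unlikely, and the mass balance would expose it.

That leaves the dose. At 1 mg/mL, even complete removal gives only 2 to 20 mg per gram, and I estimate that cyclodextrin cavities outnumber naringenin molecules severalfold at the highest concentration. The isotherm may therefore be nearly linear, without defining a maximum capacity. That is acceptable, because the model needs uptake across the concentrations the stream actually contains. For the moderate affinity I would expect from a cyclodextrin, this dose should remove a measurable share while leaving enough to assay.

I am fairly confident that these conditions measure what you need, and the plausible artifacts already have controls. I would go ahead with steps 1 and 2 as written.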